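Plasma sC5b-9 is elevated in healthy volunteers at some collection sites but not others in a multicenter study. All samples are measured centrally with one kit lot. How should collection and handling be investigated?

The likeliest cause is complement activation after collection, so start by comparing what high and normal sites actually do. Ask for tube details, timestamps and freezer logs, and watch a collection if possible.

1. Check the tube. Serum, heparin and citrate permit more activation than EDTA. Require promptly mixed EDTA tubes. High potassium and nearly absent calcium in a leftover aliquot confirm potassium EDTA.
2. Check processing delays and temperature. Standardize on immediate chilling, spinning at about 2,000 g for 10 to 15 minutes at 4 °C, and freezing within an hour or two.
3. Check storage and shipping for holding at −20 °C, exhausted dry ice or repeated thawing. Require single-use aliquots at −80 °C.
4. Check the draw for hemolysis, prolonged tourniquet use or collection through lines.

First exclude a central batch effect by rerunning high and normal sites together on one plate, thawed identically and kept on ice. One kit lot does not prevent plate differences.

Then draw paired tubes from five volunteers at an affected site and a normal site, handling one by local routine and one by the strict protocol. If the difference disappears, vary one step at a time. If it persists, investigate shipping, then recent infection or exercise among donors.

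Flag or recollect affected samples, including patient samples, because a site correction factor cannot reliably undo variable activation.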